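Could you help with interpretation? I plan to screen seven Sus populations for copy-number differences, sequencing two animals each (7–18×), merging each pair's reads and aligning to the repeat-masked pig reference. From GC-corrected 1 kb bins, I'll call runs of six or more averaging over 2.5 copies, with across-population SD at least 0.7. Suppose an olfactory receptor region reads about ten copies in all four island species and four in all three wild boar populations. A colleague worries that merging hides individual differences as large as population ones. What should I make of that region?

Your read depth responds to how much DNA matches that region relative to ordinary diploid sequence. Merging a pair gives an average weighted by each animal's read contribution, so your colleague is right that a ten could conceal, say, a six and a fourteen. But consider what you would see if there were no lineage difference and individuals simply varied that much. The seven averages would scatter, with highs and lows in both groups. Instead, four separate pairs land near ten and three near four, exactly along the lineage split. Individual variation large enough to create a six-copy gap would be very unlikely to leave such agreement on each side.

Could alignment give the same signal? Olfactory receptor genes have close paralogues whose reads can cross-map, and the island species are further from the reference. However, paralogues shared at equal copy number should contribute similarly in both groups, and divergence usually loses island reads, which would shrink your gap. Cross-mapping mainly limits your ability to say which family member has the extra copies.

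Coverage noise is also much too small. Each merged pair has roughly 14–36× coverage, giving on the order of a thousand reads or more across a multi-copy region of at least 6 kb. Counting error is then a few percent, and residual GC bias would have to be 2.5-fold and follow lineage to explain your result. Your across-population SD would be about three, well above the 0.7 cutoff.

I would read the region as a real lineage-associated difference, with about 2.5 times as many copies of this sequence or its close paralogues in the island species. Report ten and four as approximate averages, since they do not establish that every animal has that number, that the extra copies function, or whether the change was a gain or a loss. Merging does not undermine the contrast.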